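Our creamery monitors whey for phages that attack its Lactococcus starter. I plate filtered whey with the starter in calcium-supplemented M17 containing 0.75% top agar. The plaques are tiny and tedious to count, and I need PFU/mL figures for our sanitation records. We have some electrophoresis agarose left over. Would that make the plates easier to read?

Try less of your ordinary agar first, namely 3 g per liter over a 1.5% base, with the calcium unchanged. Your present overlay could be understating the phage load severalfold. Agarose sets more strongly, and even when equally dilute it can produce fewer plaques than agar, at half the diameter or less.

This advice rests on limited work with coliphage, so verify it with your starter. Run the same whey dilutions in 0.2%, 0.3% and 0.5% agar, with duplicate plates on three days. Match the inoculum, overlay volume and incubation. Allow 30 minutes of level setting at about 20 °C, longer for 0.2%, and leave fragile plates lid-up.

Measure separate plaques against a ruler and work out PFU/mL = count ÷ (mL plated × dilution). Look for the range where log titer no longer rises as the agar decreases. Use the softest recipe in that range that stays put and gives distinct plaques. Finally, mark the changeover in your records, because a jump caused by better recovery could be mistaken for a sanitation failure.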